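When does a reporter stop reporting what I think it does? In cholera bacteria lacking efflux pumps, the gene hutA rises as though iron were scarce. Actually, an envelope stress response also controls that gene and is driving it up, while other iron-regulated genes stay flat.

My other reading concerned bacterial promoters monitored through the enzyme β-galactosidase. Oxidants can switch a promoter on yet yield too little enzyme activity, probably by damaging the enzyme or its production. The mechanisms differ, but each intervention has its own influence on the messenger.

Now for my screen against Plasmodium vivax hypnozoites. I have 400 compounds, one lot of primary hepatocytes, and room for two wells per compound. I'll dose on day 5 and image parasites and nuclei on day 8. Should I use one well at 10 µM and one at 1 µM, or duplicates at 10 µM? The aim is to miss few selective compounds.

I too am dosing the system that delivers my answer, and if I disable it, a real effect can go unreported. My equivalent of the enzyme is clearance, since damaged hypnozoites remain visible until removed, probably by healthy host cells. Counts often climb again at toxic doses. Duplicates could simply agree on a false negative.

The bacterial workers can switch to other genes or to RNA. With only images, I need a dose that the host tolerates. I'll take the two concentrations, because a selective compound can look inactive at 10 µM and work at 1 µM. Anything causing roughly 20% nuclei loss or more stays unresolved, whatever its parasite count, and gets further dilutions, including 0.1 µM. I'll accept only reproducible inhibition with nuclei intact.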